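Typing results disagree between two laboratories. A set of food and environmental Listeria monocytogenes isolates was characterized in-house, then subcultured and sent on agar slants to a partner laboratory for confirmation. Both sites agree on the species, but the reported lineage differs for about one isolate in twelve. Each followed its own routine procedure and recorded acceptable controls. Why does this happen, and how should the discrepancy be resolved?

Most likely, the laboratories assign lineage by different methods. Inferring it from serotype or PCR serogroup usually works (IIb and IVb for lineage I, IIa and IIc for lineage II), but lineages III and IV and some atypical strains give misleading patterns. For example, some lineage III strains carry the IIb marker ORF2819 and get recorded as lineage I. Controls still pass because the assay itself is working.

The next possibility is a mixed culture, since food and environmental samples often carry several strains and each laboratory may have picked a different one. Mislabeling during subculture comes third. Lineage does not change on a slant.

First compare methods, raw results and naming conventions, since some older schemes number lineages differently. Disagreements concentrated in one pattern suggest a method limitation, while reciprocal mismatches between neighboring tubes suggest a swap.

Then restreak the original stock and the partner's slant for each discordant isolate, and type about five colonies from each by one method. Two types within a culture mean it needs purifying and rebanking. Uniform cultures that differ suggest mislabeling or selection from an earlier mixture, so resend verified stock. If everything matches, exchange coded aliquots of the same DNA, including a few concordant isolates, to test the procedures.

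Settle remaining calls by seven-gene MLST against BIGSdb-Pasteur. Place novel profiles outside known clonal complexes in a tree with references from all four lineages, using genome sequencing if placement is ambiguous. Where tree and serogroup conflict, follow the tree and record the PCR pattern separately. Correct the records, and report future serogroup-based lineages as presumptive.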